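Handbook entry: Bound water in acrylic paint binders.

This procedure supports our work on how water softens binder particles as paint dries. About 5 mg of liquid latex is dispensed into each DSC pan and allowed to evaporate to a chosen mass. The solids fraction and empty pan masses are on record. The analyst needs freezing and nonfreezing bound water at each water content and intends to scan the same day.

A film that has been dried and then rewetted needs about a week of immersion, because water enters it slowly. These samples start as liquid latex and already contain the water of interest, so scan them the same day as planned.

1. Seal each pan hermetically at its target mass to stop evaporation. Subtract the solids mass from the sample mass to find total water.
2. Heat, cool and heat at 5 °C/min between −60 and 60 °C to homogenize the sample.
3. Measure the next cooling scan, since free and freezing bound water melt together on heating.
4. Integrate the free water exotherm near −20 °C and any bound water signal around −40 to −50 °C. Divide each heat by the crystallization enthalpy, recording your choice because it affects the masses.
5. Deduct free water from the total to find bound water, then deduct freezing bound water to find the nonfreezing share. Report both per gram of polymer so that different drying stages can be compared.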